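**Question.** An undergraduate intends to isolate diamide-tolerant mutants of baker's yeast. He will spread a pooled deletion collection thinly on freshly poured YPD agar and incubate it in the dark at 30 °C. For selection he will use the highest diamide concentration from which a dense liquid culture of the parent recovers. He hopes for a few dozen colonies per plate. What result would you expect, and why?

**Model answer.** The plan assumes that the same ingredients behave alike in two physical arrangements. When a benchmark depends on the arrangement, it gives the new one qualities that belong only to the old. A gelatin-based ink printed into a particle bath is much softer than its cast version predicts, probably because embedded particles melt away and leave holes.

The dense culture is the casting in this problem, and may make individual cells look tougher than they are. Together they can probably react away the diamide, while on agar more keeps diffusing toward each one. I would suspect few colonies or none, which could be misread as an absence of tolerant deletions.

Diamide can abolish colony formation far below a dose that broth cultures outlast. Heat-shocked *Bacillus subtilis* libraries need about 200 µM on agar, compared with 2 mM in liquid. Half the plate dose lets satellites grow, and twice it yields nothing in 40 hours. The gap in yeast has to be measured. He should plate his actual inoculum on a series centred on a tenth of the liquid dose, with steps no wider than twofold and a diamide-free control, extending it until he finds discrete colonies without satellites.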